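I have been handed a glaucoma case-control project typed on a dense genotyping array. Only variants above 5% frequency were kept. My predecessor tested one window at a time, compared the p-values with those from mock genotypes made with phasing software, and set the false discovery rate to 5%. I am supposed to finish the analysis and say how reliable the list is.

Those mock genotypes are hidden Markov knockoffs. I am tempted to trust them because our variants are common, but with marginal tests neither that nor the recommended 50 states ensures control. Any correlation they miss could give a null window an unfair advantage. The evidence comes from simulated sequencing data, so I need to measure what happens on this array.

I will also build sequential regression knockoffs, which I expect to behave better. That means clustering tight proxies, predicting each dosage in order from out-of-cluster neighbors and their finished knockoffs, and adding permuted residuals, for five joint sets.

Every version gets the same ancestry-adjusted −log10(p). I will count real wins R and knockoff wins K that lead the other scores' median by at least t, keeping real winners at the lowest t with (1 + K)/(5 × max(1, R)) ≤ 0.05.

Both complete pipelines then face hundreds of simulated disease traits with planted effects. Shuffling case labels would leave no signal to leak. If the average share of selections without a planted variant exceeds 5%, I will report that simulated rate.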